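A hasty reader takes a negative endotoxin test to mean that a worm culture holds no bacteria. But the test recognises lipopolysaccharide, a surface molecule that mycoplasma lack, so these bacteria pass unnoticed. Any test keyed to one component overlooks whatever comes without it.

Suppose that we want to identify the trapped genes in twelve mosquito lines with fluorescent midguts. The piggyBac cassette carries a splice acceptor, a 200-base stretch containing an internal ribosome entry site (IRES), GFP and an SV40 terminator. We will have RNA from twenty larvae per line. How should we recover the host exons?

Recovery needs a known sequence as a handle, and a dispensable handle leaves some targets invisible.

| Worm culture | Gene trap |
|---|---|
| Bacteria | Fusion transcripts |
| Endotoxin test | Primers just after the acceptor |
| Lipopolysaccharide | Linker and IRES |
| Mycoplasma | RNA spliced farther downstream |

Unlike mycoplasma, these transcripts lose the feature during processing. Splicing can jump to a cryptic acceptor just before the reporter while fluorescence stays strong, although this is known from only one construct. Good lines would then seem unmappable.

Use 5' RACE with all three antisense primers inside GFP. Counting from its start codon, try bases 200–300 for reverse transcription, 120–180 for outer PCR and 50–100 for inner PCR. Sequence even short products, and read upstream until the cassette match ends to find the real junction.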